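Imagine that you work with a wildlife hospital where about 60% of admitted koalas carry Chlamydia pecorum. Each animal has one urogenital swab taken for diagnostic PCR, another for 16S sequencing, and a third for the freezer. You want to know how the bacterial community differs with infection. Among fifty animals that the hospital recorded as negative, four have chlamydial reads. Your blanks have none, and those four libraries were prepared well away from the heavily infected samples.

Before you delete those reads, ask how many negative animals you should expect to be infected. The fraction is p(1−Se)/[p(1−Se)+(1−p)Sp], with p for prevalence, Se for clinical sensitivity and Sp for specificity. Take specificity as nearly perfect and sensitivity as 90 to 95%, and you get about 7 to 13%. Four in fifty fits comfortably.

You may object that PCR detects far fewer organisms than sequencing does. That is true, but the two assays received different swabs, and PCR cannot amplify what never entered its tube.

So go to the freezer. Extract the third swab separately and run species-specific qPCR in replicate. Include blanks and animals negative by both methods, because similar positivity there would undermine your confirmation. Reclassify the confirmed koalas, and keep the old labels for a sensitivity analysis. Never reverse the argument to clear a PCR-positive animal, since sequencing misses many infections.

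In women from high-prevalence cohorts, limited evidence suggests that most such chlamydial cases confirm. We cannot assume that rate for koalas, so your qPCR has to establish it.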